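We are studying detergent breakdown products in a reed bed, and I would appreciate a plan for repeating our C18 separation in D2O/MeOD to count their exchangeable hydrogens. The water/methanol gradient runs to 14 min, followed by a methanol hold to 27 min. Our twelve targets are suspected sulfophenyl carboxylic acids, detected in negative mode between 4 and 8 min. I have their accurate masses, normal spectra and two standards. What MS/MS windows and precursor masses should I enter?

Large retention shifts in deuterated eluents are a concern for surfactants with a polar head and long apolar tail that normally elute during the methanol hold. All your targets elute well within the gradient, so use their existing retention times.

Start with windows of about ±0.4 min. Run your two standards in both eluents, compare their times and adjust that tolerance if needed.

For n hydrogens on O, N or S in the neutral molecule, [M−D]⁻ appears (n−1) × 1.00628 above the normal ion. Your proposed compounds have two acidic hydrogens, so add 1.00628, and include masses for any competing candidates. Isolate about 1 m/z. Check that the shifted signal is not the carbon-13 peak, which lies only 0.0029 Da lower.

Use an inclusion list, because signals fall by roughly half on average and weak anions can be lost. Pair peaks within the narrow windows, then confirm with accurate mass, corresponding fragments and consistent homologue behaviour. Read the count from the precursor, since fragments can take up deuterium in the collision cell.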